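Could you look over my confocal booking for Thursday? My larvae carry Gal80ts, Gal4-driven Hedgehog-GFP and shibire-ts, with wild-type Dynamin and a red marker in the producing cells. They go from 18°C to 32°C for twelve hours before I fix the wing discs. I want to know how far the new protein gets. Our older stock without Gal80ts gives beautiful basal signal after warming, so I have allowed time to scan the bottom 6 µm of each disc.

Book enough time to scan every disc from its base through the lumen, at about 0.5 µm per slice. Your older stock enters the block with a gradient already present, and its basal signal may come from old protein or greater dose. Your new larvae begin making Hedgehog-GFP as uptake stops. Expect puncta weighted toward the apical side, without the basal coating, so many would fall outside your 6 µm slab.

Bring uninduced and unblocked discs, plus the older stock. Inspect XZ projections before picking figure planes, and watch for expression in the overlying peripodial cells. The apical preference is only a qualitative expectation, which these views will let you check.

For range, set thresholds on the uninduced discs, trying 0.03 µm³ as the minimum volume. Measure each particle's shortest 3D distance to the red cells, then compare per-disc medians and 90th percentiles. Stain with phalloidin and for Patched to confirm that almost all particles remain at cell surfaces, and fix quickly after removing larvae from the heat. If you do see continuous basal outlines, examine unshifted siblings for leakiness.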